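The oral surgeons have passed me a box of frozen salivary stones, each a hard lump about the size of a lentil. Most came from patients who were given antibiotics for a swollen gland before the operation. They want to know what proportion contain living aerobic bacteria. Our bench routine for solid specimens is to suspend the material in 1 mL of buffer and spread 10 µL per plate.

Most people would reach for a pestle, but brief grinding can leave survivors locked in grit. One colony here means 100 CFU/mL, so slightly poorer release could make a sparsely colonized stone look sterile. I'll bead beat each one with metal beads, once, for 15 seconds at about 8,000 rpm, and identify even single colonies. In kidney stones, such a short run seems to free more cells than it kills. That evidence is limited and may not transfer, so I'll also split some stones into equal masses, process them both ways alongside blanks, and count which method alone finds growth.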